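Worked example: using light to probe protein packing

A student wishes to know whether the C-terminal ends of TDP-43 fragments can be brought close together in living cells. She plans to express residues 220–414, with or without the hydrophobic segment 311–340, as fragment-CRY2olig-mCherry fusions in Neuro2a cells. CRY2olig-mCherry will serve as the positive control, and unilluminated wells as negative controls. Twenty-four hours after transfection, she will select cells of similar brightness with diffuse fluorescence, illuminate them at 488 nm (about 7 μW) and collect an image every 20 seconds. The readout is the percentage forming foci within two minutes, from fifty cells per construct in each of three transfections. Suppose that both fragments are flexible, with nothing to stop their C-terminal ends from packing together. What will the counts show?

I start with what drives the foci. Blue light makes CRY2olig associate with itself, usually within tens of seconds, and it carries its fusion partner along. A flexible partner that permits close packing should let that happen.

The positive control differs from the test constructs in having a free CRY2 N-terminus, so I wonder whether attaching anything there could disable clustering. Fusion partners can shift its efficiency, but erasing the response would take a severe obstruction. CRY2 generally tolerates N-terminal partners, and here the attachment is through a long, flexible tail. TDP-43's low-complexity region also self-associates, which should help. I don't expect the fusion design to block foci.

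I also wonder whether matching brightness really matches the cells. The intact fragment aggregates more readily, so choosing diffuse cells may select lower expressers or leave less mobile protein. That would matter if the available concentration fell below the clustering threshold. Matching diffuse fluorescence across all three constructs largely controls this, so I would expect a modest shift in speed at most.

I therefore expect both fragments to form foci in most selected cells within two minutes, broadly like CRY2olig-mCherry, with few or no new foci in unilluminated wells. Deleting 311–340 may give slower or smaller foci, but should not abolish them, because CRY2olig supplies the attraction. The counts would show that both fragments allow their C-terminal ends to be drawn into clusters, though not that those ends pack together unaided.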